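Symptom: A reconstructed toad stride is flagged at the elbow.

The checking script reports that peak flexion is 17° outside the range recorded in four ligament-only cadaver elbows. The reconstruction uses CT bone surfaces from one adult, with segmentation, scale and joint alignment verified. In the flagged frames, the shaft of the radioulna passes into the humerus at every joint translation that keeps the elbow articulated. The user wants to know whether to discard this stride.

Diagnosis: The stride is impossible as reconstructed and should be rejected.

A modest overshoot can be inconclusive when the only evidence against it is a range sampled from a few cadavers. Those limits depend on which individuals were available and how hard their joints were pushed, so living animals sometimes pass them. Here, however, two bones occupy the same space, and their geometry and placement have already been verified. Testing more elbows or applying more torque would not give these bones clearance.

Remedy:

1. Record the frames in which the surfaces intersect.
2. Reduce flexion until the bones clear one another, leaving room for cartilage and keeping the joint articulated.
3. Add a contact constraint and solve the stride again, allowing the shoulder and wrist to adjust.
4. Repeat the collision and range checks over the full cycle, since the correction may move the fault elsewhere.

Log bone interpenetration as the reason for rejection. There is no need to rerun the original stride with wider angular limits.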